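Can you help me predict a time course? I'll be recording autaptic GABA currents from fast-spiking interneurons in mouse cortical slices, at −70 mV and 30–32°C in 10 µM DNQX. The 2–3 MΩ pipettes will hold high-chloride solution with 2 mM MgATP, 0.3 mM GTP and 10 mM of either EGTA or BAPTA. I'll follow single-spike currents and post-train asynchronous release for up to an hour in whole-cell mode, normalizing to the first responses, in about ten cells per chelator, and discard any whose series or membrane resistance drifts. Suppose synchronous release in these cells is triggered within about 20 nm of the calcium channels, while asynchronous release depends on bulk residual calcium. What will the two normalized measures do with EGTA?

The prediction depends on how far calcium travels before a chelator captures it. EGTA binds slowly, so at 10 mM the capture time is roughly tens of microseconds and the distance roughly 50 to 100 nm. Calcium reaches a sensor within 20 nm in about a microsecond or less, and most escapes interception. Residual calcium persists for tens to hundreds of milliseconds, giving EGTA ample time to bind it. BAPTA binds tens of times faster and competes even within the nanodomain.

One concern is that an hour of dialysis could run down release independently of chelation. To obscure the result, rundown would have to remove much of the single-spike current over the same period in which asynchronous release disappears. That is unlikely here: the boutons lie along a thin axon that slows the loss of proteins far more than the entry of a small chelator, ATP and GTP are supplied, and deteriorating recordings are discarded. Stable resistances do not exclude some late rundown, but a preserved synchronous current shows directly that the same synapses still work.

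A second concern is that EGTA starts entering at break-in, so a late baseline would understate its effect. Diffusion along roughly 100 µm or more of axon takes minutes, however, so responses collected promptly should be a reasonable reference.

With EGTA, normalized asynchronous release should therefore fall steeply as the terminals load, over roughly 5 to 20 minutes, and remain at a small fraction of its initial value. The normalized single-spike current should stay near 1 throughout the recording, with perhaps a modest decline of roughly 10 to 20%. With BAPTA, by contrast, both measures should fall strongly.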